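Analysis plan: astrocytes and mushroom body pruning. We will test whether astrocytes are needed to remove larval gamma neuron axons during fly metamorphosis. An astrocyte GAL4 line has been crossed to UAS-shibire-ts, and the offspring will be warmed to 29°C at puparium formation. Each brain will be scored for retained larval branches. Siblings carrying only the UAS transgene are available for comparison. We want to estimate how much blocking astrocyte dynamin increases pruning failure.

Retained branches can arise from shibire expression or from either parental stock, and UAS-only siblings reveal nothing about the driver stock. At pupal neuromuscular junctions, repo-GAL4 alone can stall half or more while UAS-only animals look nearly normal. That evidence is limited, so we will measure our own baseline.

The first round will therefore include driver × background strain, warmed alongside the other genotypes. We will report the experimental failure proportion minus the higher control proportion, with a confidence interval. If driver-only failure is common, we will backcross or change drivers before attributing it to blocked dynamin.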